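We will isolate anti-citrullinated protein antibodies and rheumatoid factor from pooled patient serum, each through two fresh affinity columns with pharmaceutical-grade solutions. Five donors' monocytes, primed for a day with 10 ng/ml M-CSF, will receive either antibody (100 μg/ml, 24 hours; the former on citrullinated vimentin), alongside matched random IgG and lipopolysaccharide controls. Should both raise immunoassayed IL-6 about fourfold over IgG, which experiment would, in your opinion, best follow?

If this result later proved misleading, the cause would probably be something present in the test wells but absent from the IgG wells. Endotoxin is one candidate, since your lipopolysaccharide control shows only that the cells respond. However, fresh columns and pharmaceutical-grade solutions leave little opportunity for enough to enter both preparations while sparing matched IgG. A routine endotoxin assay is sufficient.

The citrullinated vimentin bypasses that purification and could stimulate cells itself, so the control IgG should sit on the same coating. It could not explain the rheumatoid factor result, though. Rheumatoid factor can also bridge immunoassay antibodies and mimic IL-6, which you can check by assaying cell-free medium containing 100 μg/ml. Explaining both increases this way requires two separate artefacts, whereas immune complex signalling readily explains both.

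I would therefore take the stimulation as probably real and next test its dependence on Fcγ receptors. Repeat the experiment with blocking Fab or F(ab′)2 fragments against CD32a, CD16 and CD64, and compare intact anti-citrullinated protein antibody with its F(ab′)2, including antigen-only and cell-free wells. I would expect blockade to reduce IL-6 while sparing the lipopolysaccharide response, with any IgM rheumatoid factor acting through the IgG it clusters.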